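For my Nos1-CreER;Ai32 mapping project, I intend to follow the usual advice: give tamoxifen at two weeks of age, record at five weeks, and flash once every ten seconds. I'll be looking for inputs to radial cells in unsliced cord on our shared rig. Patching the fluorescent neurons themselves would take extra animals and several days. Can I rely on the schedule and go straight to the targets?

Keep the three-week wait and the slow pulses, and confirm presynaptic firing anyway. That has to be my rule if I want blank traces to mean anything. Waiting gives much larger photocurrents than the subthreshold ones at one week, but they can still be smaller than in constitutive lines, and even those lines don't always fire reliably. The calendar can't tell me whether this rig's light is enough.

I'll begin with fluorescent cells in unsliced cord, at the exact settings intended for mapping. Each gets ten 5 ms pulses at 0.1 Hz, then at 2 Hz and 10 Hz, while I count successes. A 500 ms step at −70 mV will give me the photocurrent.

Little current and no spikes would send me to brighter light or a later date. Plenty of current with poor spiking would mean that more waiting may be wasted. If only the trains fail, I'll stay slow.

With firing established, I can map radial cells and test short, steady latencies in tetrodotoxin plus 4-aminopyridine. I'm booking the extra days.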